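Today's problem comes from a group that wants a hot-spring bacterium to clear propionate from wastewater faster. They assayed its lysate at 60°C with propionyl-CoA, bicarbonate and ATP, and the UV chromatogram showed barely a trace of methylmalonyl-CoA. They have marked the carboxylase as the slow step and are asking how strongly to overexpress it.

Before you choose a promoter, ask what that peak measures. It measures the product that survived. In hot lysate, methylmalonyl-CoA can lose its CoA by hydrolysis, leaving an acid your detector misses. With steady production and a loss constant k, the surviving fraction is (1 − exp(−kt))/(kt). Suppose the half-life is a minute. After ten minutes, you see only about a seventh of what was made.

You might suggest looking for succinate, but the thioester can break before the mutase ever touches it. So look first for methylmalonate itself.

Rerun the reaction with carbon-13 bicarbonate, stopping portions at zero, five and ten minutes. Keep them away from hot acid, dry them, silylate with MTBSTFA, and run GC-MS. At methylmalonate's retention time, take the signal at mass 290 and subtract the natural contribution, about 24 percent of mass 289. Does the remainder climb, and only with both ATP and propionyl-CoA present? Then the enzyme is working.

Calling it the bottleneck takes a rate, so calibrate recovery and count remaining thioester and downstream products too. Only then can you judge whether overexpression is worthwhile.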